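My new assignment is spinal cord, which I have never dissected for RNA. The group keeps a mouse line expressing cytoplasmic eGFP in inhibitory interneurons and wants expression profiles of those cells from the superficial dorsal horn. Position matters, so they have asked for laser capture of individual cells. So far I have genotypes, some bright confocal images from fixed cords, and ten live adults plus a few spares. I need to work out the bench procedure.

Those images tempt me to fix, but aldehydes would reduce both the amount and the integrity of my RNA. Freezing untreated cord risks barely visible cells. In mouse brain, sucrose alone before freezing lets bright eGFP cells be recognized after ethanol and xylene, with RIN values above 8 within reach. It may limit freezing damage and eGFP leakage, although that is unproven. Support is confined to a microglial reporter in brain, so my tissue and line need their own pilot.

1. I will perfuse a spare mouse with 20 ml PBS and then 20 ml of 20% sucrose in PBS, leaving out all fixative.
2. The cord will sit overnight, chilled, in 30% sucrose in PBS. These two steps matter most.
3. I will freeze it in isopentane held at −40 °C and keep it at −80 °C for one day to six months.
4. I will cut 8-µm sections onto glass at −25 °C, returning them to −80 °C for no more than two days.
5. Slides will go directly into 70% ethanol, then 95%, 100% and 100%, for a minute per bath, followed by two xylene baths of five minutes each.
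6. They will dry under vacuum for an hour at minimum.
7. Within three hours of removal, with humidity controlled, I will locate cells at 20× and lift them with an infrared spot of about 7.5 µm, tuning power and pulses per slide.
8. I will lyse the cells and freeze the lysate after every session, pooling roughly 400 cells for column extraction and ultra-low-input poly(A) libraries.

The pilot passes if neurons stand out when fully dry and the residual tissue has a good RIN. Only if it fails will I consider fixation or rapid immunolabelling. After sequencing, I will compare housekeeping-normalized interneuron and glial markers with whole cord. Adjacent processes will come along, so important genes will need in situ hybridization.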